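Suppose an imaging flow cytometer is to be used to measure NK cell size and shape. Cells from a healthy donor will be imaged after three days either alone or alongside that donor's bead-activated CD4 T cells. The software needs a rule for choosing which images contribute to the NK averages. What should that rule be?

Images are selected by fluorescence, and this culture makes around 5–40% of NK cells CD3-positive and many CD4-dim. If rejecting those markers removes a fraction f, then:

whole mean = (1 − f) × retained mean + f × rejected mean.

The retained images cannot reveal the last term, leaving the bias unknown. Selection must therefore rest on an identity assigned before mixing. Load verified-pure NK cells with CFSE beforehand. In both conditions, set aside suspect images with full T cell CD4 brightness, then average over live, single, dye-positive cells, admitting CD3-positive and CD4-dim ones.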